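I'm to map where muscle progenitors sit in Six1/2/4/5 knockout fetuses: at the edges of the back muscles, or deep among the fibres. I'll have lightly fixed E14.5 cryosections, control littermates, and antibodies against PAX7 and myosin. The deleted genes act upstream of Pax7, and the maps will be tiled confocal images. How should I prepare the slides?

A cell only gets onto my map by showing a protein, and the thing I'm varying may control how much of that protein it makes. When a perturbation turns down an identifying label, cells slip below threshold and get recorded as missing. I remember this from mouse blood stem cells: within hours of an inflammatory challenge they lower the surface marker CD201, and a count requiring it shows depletion although their numbers are steady.

My CD201 would be PAX7, and my challenge the deletion. Mutant progenitors probably make less of it, so I could draw an empty map of an occupied muscle. Beautiful littermate slides wouldn't warn me, since they only test normal levels.

So I'll choose the method on mutant tissue. For this genotype, citrate and Triton aren't enough, whereas acetone reveals a small remaining population. I couldn't have reasoned my way to that, and why it works is unknown. I'll use acetone at −20°C for 10 minutes, air-dry for 10 minutes, then block in 5% horse serum with 0.5% Triton. First I'll run citrate alone, acetone alone and both on adjacent mutant sections, with no-primary controls. Whichever gives the clearest specific nuclear signal goes on both genotypes.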